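A little inducer, about 10 µM IPTG, can draw useful amounts of protein from a high-copy T7 plasmid in bacteria that lack T7 polymerase. The plasmid ought to be silent without that enzyme, but the host's own polymerase possibly transcribes it.

Mouse fibroblasts carrying large T protein are likewise assumed to have no working p53, a regulator of damage responses. Severe, sustained DNA damage nevertheless induces p53's targets, probably because the restraint is partial. Both systems are called off while capable of substantial output.

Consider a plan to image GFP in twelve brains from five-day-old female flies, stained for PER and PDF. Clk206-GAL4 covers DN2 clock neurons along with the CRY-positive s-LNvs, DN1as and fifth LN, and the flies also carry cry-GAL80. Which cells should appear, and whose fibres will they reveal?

Subtraction predicts DN2s alone, but it equates restraint with absence. GAL4, like p53, is still present, and any remainder can produce GFP, making the DN2 arbor look too large.

GAL80 can indeed fail in whole groups expressing its namesake gene, probably through differing protein levels. Which groups escape must be learned by observation. Here, expect a silent fifth LN, but labelled s-LNvs and DN1as alongside DN2s.

Keep every parental type listed until counterstained brains show it unlabelled. Account first for the PDF-positive s-LNv fibres ending near the DN2 somata, then for DN1a branches around the calyx and posterior lateral horn. Assign the separable remainder provisionally to DN2s, and confirm it with narrower drivers.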